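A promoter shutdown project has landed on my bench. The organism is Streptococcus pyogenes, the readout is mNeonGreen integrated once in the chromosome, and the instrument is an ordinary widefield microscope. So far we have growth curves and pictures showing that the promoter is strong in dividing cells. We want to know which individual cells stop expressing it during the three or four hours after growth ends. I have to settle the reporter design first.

Old protein must disappear, but the cells must be visible beforehand. The customary ssrA degradation tag, ASV, fails that second requirement in this species, leaving single-copy mNeonGreen barely detectable. I will therefore use the species' own tag with the LDD ending. People often consider LDD a stable control, yet here I can expect visible cells that lose roughly half their fluorescence within three hours of synthesis stopping. Support for this is narrow, so I will check brightness against a promoterless strain and confirm fading after a translation block.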